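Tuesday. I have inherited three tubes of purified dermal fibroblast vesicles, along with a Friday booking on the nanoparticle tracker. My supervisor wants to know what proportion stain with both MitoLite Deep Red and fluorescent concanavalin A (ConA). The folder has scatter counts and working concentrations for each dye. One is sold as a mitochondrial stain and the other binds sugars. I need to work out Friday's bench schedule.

Different targets tempt me to add both at once, but that can leave almost no MitoLite signal, and I would miss the overlap. I'll incubate with MitoLite first, in the dark at room temperature, then add ConA without washing and finish at about two hours. An hour's head start is only a guess, so I need matched single stains too. For each channel, I'll divide fluorescent by scatter concentration and compare dual with single staining. If the drop exceeds replicate variation, I'll wait longer or reduce ConA.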